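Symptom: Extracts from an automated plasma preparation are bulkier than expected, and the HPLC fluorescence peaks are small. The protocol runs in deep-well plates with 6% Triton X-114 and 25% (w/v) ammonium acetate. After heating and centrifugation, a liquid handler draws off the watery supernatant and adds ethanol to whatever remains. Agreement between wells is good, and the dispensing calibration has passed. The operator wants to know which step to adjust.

Likely cause: There is salt solution underneath the extract. At 20–30% ammonium acetate, the surfactant-rich phase can settle between two aqueous layers. Aspirating the supernatant, like decanting a tube, removes only the upper one. The lower one adds volume, dilutes the analyte and carries salt to the column. Every well retains a similar amount, so precision still looks good.

Confirmation: Layer order has not been established for every system. Prepare the same plasma mixture in a clear tube, process it identically, and find the viscous band from the side.

Remedy: If the band lies in the middle, pause the program before the ethanol addition.

1. Remove the upper aqueous layer.
2. Lower a microsyringe to the floor of each well and slowly withdraw the bottom layer.
3. Spin again and check for leftover aqueous liquid.
4. Measure the surfactant phase, and only then add ethanol.

Prevention: For unattended runs, try 10% salt, which should leave the surfactant at the bottom of two layers. Recovery may be slightly lower, so verify that it is adequate.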